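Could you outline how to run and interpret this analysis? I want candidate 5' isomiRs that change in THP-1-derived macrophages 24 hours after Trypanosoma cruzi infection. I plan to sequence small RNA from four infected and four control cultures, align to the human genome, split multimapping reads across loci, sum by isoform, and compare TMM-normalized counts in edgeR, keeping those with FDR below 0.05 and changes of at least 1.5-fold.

If I imagine this list proving wrong despite tidy replicates and good alignments, I first trace the error to parasite RNA. It occurs only in infected cultures, so any that mapped to human sequence would look reproducibly induced. However, T. cruzi lacks canonical microRNAs, and its small RNAs are largely tRNA and rRNA fragments. They would need to match a human microRNA locus almost exactly to become false isomiRs. That should be rare, and I can screen the hits against the parasite genome. Lost sequencing depth is more likely, and normalizing within the microRNA counts handles the scaling.

I next work back to multimapping. Splitting reads could assign a change to the wrong paralogue, but summing identical isoforms restores their total. That matters only if I claim a particular locus, which this screen doesn't require.

Finally, I could overinterpret a true hit. An isomiR can rise simply because its parent microRNA rises, and that will probably be common. It is still an isomiR whose abundance changes, which is the question here. Only a claim of altered processing would need more.

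So I would run the plan as proposed. I would trim adaptors, keep reads of about 18 to 26 nucleotides, align stringently and define isoforms by their 5' offset from annotated mature microRNAs. After summing the split counts, I would filter low counts, calculate TMM factors across all microRNA isoforms, including canonical ones, and fit infected versus control in edgeR, including batch if relevant. I would keep shifted isoforms with FDR below 0.05 and an absolute log2 fold change of at least 0.585, reporting each with its sequence, new seed and the canonical form's fold change. These are valid candidates for infection-associated changes in abundance at 24 hours, and those diverging from their canonical form are the best leads for altered processing or stability.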